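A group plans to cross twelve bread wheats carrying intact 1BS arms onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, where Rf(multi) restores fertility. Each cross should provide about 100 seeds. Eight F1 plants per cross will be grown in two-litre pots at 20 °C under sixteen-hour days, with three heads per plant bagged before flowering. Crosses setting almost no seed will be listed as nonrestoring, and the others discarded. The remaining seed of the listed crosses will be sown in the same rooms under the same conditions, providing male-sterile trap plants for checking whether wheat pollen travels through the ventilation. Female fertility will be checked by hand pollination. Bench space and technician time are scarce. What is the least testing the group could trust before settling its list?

I need this list to predict only one thing: whether sibling plants will be male-sterile but able to receive pollen in these same rooms. An intact 1BS arm need not carry an effective restorer allele, so the crosses do need testing, although few may qualify.

Could the growing conditions make a restoring cross look sterile? Restoration can vary with temperature, day length and pot stress, which would matter for a list intended for the field. The traps, however, will grow under the same conditions. Likewise, a restorer too weak to work in a single dose is harmless, because the traps are the same F1 generation.

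Could the bags cause the failure? They can warm heads and hold moisture, and the traps will be unbagged. But ordinary breathable bags at 20 °C are unlikely to nearly empty every head of a fertile wheat, and any crosses that set well will provide a free check.

The tester itself raises a subtler possibility. Kotschyi cytoplasm combined with 1RS.1BL can produce maternal haploids, which would be sterile whatever the father carried. However, haploids would also set almost nothing after hand pollination, so the planned female fertility check separates them from useful male-sterile hybrids.

Are eight plants enough? With inbred parents, true F1 siblings should be essentially uniform. Even if a father were heterozygous for a restorer, the chance of missing it in eight hybrids would be one half to the eighth power, or 1 in 256. Cutting to four would raise that to 1 in 16 and leave little room for haploids or losses. Three heads per plant guard against a damaged head without taking more bench space, and about 100 − 8 = 92 seeds remain per cross.

I would therefore settle the list after the single round already planned, with eight plants per cross, three bagged heads each and the hand pollination check. I am confident that crosses passing both tests will supply suitable traps in these rooms, and I would add no second season, marker work or pollen staining.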